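Column-extracted DNA from sheep nasal and nasopharyngeal swabs can inhibit a dye-based qPCR for Mycoplasma ovipneumoniae enough to erase the signal. With an affected assay, testing only undiluted nasal extracts misses most infected animals. Dilution recovers some, and adding nasopharyngeal sampling recovers more.

The inhibitor is unidentified. Background DNA, which is more abundant in nasal extracts, is a possible but unproven explanation. Material from mucus, blood, dust or extraction reagents could equally be responsible. These steps help either way.

First, swab the nasopharynx where you can, because it gives more qPCR positives and generally less inhibition. Pass a long cotton swab through one nostril, about 5 cm deeper than a nasal swab, or sample through the mouth during intubation.

Second, run every extract both undiluted and diluted 1:10 in PCR-grade water, using 2 µl per 20 µl reaction. Accept amplification with the correct melt peak in either well. For swabs taken through the nostril, dilution can double the positives or better without reducing specificity.

Third, do not clear an animal on this qPCR alone. Even after dilution, it misses most infections from nasal swabs and can miss about a quarter from nasopharyngeal swabs. Conventional 16S or nested rpoB PCR is a workable cross-check. Use nasopharyngeal extract, because nasal swabs can miss infections this way too. Sequence the product, because a related mycoplasma can give false 16S positives.

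This behavior is known in domestic sheep with QIAamp DNA Mini extracts and one SsoFast EvaGreen assay. It is not established for other qPCR assays, extraction methods or hosts. Dilution adds few positives for swabs taken through the mouth, and conventional PCR can detect many nasal positives that this qPCR misses.

To drop the extra well or assess another system, run about ten extracts, including dirty negatives, undiluted and at 1:10, with a no-template control. Spike extra wells of each negative, and clean buffer, with about 100 target copies. Uninhibited positives appear about 3.3 cycles later when diluted. A much smaller shift, repeatable dilution-only positives or a lost or clearly delayed spike reveals inhibition, but not its source. If dilution restores the spike, keep both wells and quantify the diluted one. If not, dilute further, re-extract or change assay.

Undiluted DNA is right for a low-copy extract that amplifies a small spike normally, since dilution may leave no target in the well. A sequence-confirmed nasal positive needs neither dilution nor a deeper swab when only presence matters. If positives shift by about 3.3 cycles, spiked negatives match the buffer and dilution rescues nothing, use undiluted DNA alone. Otherwise, run both wells.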